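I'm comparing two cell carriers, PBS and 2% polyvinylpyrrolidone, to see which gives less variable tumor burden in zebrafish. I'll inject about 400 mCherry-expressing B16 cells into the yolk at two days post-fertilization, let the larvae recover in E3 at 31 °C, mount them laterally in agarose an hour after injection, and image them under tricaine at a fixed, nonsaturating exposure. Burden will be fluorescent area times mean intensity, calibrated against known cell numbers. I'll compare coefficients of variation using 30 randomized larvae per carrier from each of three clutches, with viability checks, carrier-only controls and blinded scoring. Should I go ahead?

At one hour after injection, you are essentially measuring how consistently each carrier delivers cells. Growth, immune clearance and the suitability of 31 °C for mouse cells have little time to matter, so they should not threaten the comparison, although your conclusion will apply to initial burden.

The optical risks look manageable. B16 melanin can absorb some excitation and emission light, but both arms use the same cells, and a common proportional loss leaves the coefficient of variation unchanged. Yolk autofluorescence is usually modest in the red channel, and your carrier-only larvae will measure it. Polyvinylpyrrolidone might hold cells in a tighter bolus, which would distort area alone, but area times mean intensity gives total signal and is much less sensitive to spreading. Injection depth will add some noise, though probably too little to hide a large carrier effect.

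The likelier way to be misled lies in the needle. Cells settle and clump during a session, and slowing that process is the main reason a viscous carrier might help. That is part of the effect you want to capture. However, larvae injected from one load share its tip opening, concentration and any partial clog. If each group of 30 comes from a single needle, or one carrier always goes second, a poor tip or an older suspension could look like a carrier difference. Randomizing larvae does not remove this, and three clutches only partly average it out. I cannot tell how large the effect would be on your rig, but it is cheap to limit.

Go ahead, injecting each clutch in alternating blocks of ten larvae per carrier, with a freshly loaded, volume-calibrated needle for each block and the same pace throughout. Calculate the coefficients of variation within each clutch, and favor a carrier if its advantage holds across all three.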